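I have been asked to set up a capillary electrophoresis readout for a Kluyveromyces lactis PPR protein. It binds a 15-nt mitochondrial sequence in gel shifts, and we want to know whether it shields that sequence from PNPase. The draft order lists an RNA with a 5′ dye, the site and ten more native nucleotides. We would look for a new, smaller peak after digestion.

Those ten nucleotides could let PNPase engage and degrade straight through the occupied site, hiding real binding. I will end the RNA 0–1 nt after the site, with a 3′ hydroxyl, and divide its full-length peak area after digestion by that of a protein-only sample. No smaller peak is expected. Survival should rise with protein dose and vanish with BSA or a nonbinding RNA. Boundary mapping gets a separate tailed RNA and Dis3. Evidence for this tail effect is thin and mixed across labs, so I will check both designs side by side.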